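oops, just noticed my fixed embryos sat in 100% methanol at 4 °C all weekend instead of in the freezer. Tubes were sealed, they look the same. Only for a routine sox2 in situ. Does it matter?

No, they should be fine. Fixed embryos in 100% methanol are dehydrated, so RNases have very little chance to act, and a weekend at 4 °C in sealed tubes won't hurt a routine sox2 in situ. The freezer mainly matters for storage over months.

Put them back at -20 °C, or start straight away by rehydrating through 75%, 50% and 25% methanol into PBS with 0.1% Tween, about five minutes each. There's no need to refix or to change your proteinase K or hybridization times.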